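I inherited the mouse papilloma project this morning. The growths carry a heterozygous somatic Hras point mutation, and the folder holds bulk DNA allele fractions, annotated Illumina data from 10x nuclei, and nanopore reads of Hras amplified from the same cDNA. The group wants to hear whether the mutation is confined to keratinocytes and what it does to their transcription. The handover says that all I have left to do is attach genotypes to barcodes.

Would a recognized barcode and a clean consensus convince me that a fibroblast is mutant? They shouldn't, since that procedure can inflate mutant counts badly. Perhaps PCR creates spurious molecules whose copies all agree, although that explanation is untested.

So I need a second, strict version, admitting a read only when Illumina saw its barcode and UMI together on Hras. In both versions I'll take quality-weighted UMI consensuses and then genotype each nucleus. As a sanity check, the mutant share should approach twice the bulk allele fraction times mean(1 − 0.5^n), for n molecules per genotyped nucleus. If I'm severalfold over, I'll demand more read and UMI support.

The confinement question gets answered from the strict version only, and barely sampled clusters stay open. The barcode-only version has more nuclei, so I'll save it for expression contrasts inside confirmed carrier types, checking that the signs match in both.

What if mutant macrophages remain? Labs still disagree about microglia carrying cortical dysplasia variants, so I won't trust lineage assumptions enough to delete them. I'll request single-nucleus DNA genotyping first.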